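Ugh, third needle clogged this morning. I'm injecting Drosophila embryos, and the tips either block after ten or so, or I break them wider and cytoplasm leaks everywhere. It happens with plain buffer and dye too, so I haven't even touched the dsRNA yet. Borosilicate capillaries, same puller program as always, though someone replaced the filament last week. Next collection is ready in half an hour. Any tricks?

The new filament is the likeliest culprit, because the same program now delivers different heat and so a different taper. Long, wispy tips clog, and have to be broken too far back before they flow. Check that the filament is centered and the same type, run a ramp test if your puller has one, and reset the heat relative to that value. Otherwise, pull a few needles at heat steps of about 5% either side of usual, starting lower if they look wispy. Compare them with an old needle if one survives. You want a fairly short, stiff taper with a sharp point.

For the next half hour, start your buffer and dye spinning at full speed for ten minutes while you pull, and load only from the top. Open each tip by barely touching it to a coverslip edge under oil, aiming for a slanted opening of a micron or two. Test the droplet in oil, and load three or four spares.

How it blocks will tell you what else to fix. If it stops while you're just dispensing into oil, blame particles and filter the mix. If it blocks only after entering embryos, yolk is probably being drawn in, so raise the holding pressure until dye barely seeps out. Keep the tip under oil between embryos, and try a clearing pulse or a gentle wipe on the coverslip before rebreaking it.

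If embryos leak even with a fine tip, dry them a minute or two longer and inject less. Try a few drying times on one slide's worth, stopping short of wrinkling.

Should the needles still misbehave, borrow a few or use another puller, and treat this collection as practice. Save the dsRNA until one needle gets through thirty or so cleanly.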